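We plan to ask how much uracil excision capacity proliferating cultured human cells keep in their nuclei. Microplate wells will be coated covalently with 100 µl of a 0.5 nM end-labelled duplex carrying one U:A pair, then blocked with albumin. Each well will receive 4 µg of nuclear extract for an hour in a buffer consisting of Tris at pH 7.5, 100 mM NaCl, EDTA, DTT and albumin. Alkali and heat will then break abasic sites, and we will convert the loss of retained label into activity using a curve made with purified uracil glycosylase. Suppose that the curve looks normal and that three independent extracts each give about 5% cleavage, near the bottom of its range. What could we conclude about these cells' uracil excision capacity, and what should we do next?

How much excision does 5% represent? Each well receives 100 µl × 0.5 nM = 50 fmol of duplex, so even with complete coupling, only 50 × 0.05 = 2.5 fmol is cleaved in an hour. That strikes me as low for proliferating cells, which normally express the very efficient nuclear glycosylase UNG2.

Could the chemistry explain it? UNG2 needs no magnesium, so EDTA is harmless, and alkali replaces the need for an AP endonuclease. U:A is a good substrate, and the normal curve shows that purified enzyme can reach it in this buffer. Stray nucleases would increase label loss.

Do three agreeing extracts settle it? No, because they would share any systematic error, including leakage of enzyme during nuclear isolation.

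What has the curve left untested? It hasn't shown that enzyme works equally well amid extract. Here, 4 µg of nuclear protein meets very little DNA, with no competitor. End-binding proteins such as Ku, and other DNA-binding proteins, could cover the duplex and hide the uracil. Albumin blocks the plastic but would not prevent that. I can only infer this risk, but it could make ample enzyme look scarce.

What can I conclude, then? Only that the extracts show little apparent activity in this assay. I would not yet report low nuclear capacity.

What would I do next? I would run extract alone, a mid-curve amount of purified glycosylase alone, and the two together, each with and without excess unlabelled, uracil-free duplex. Poor recovery of the added activity, relieved by competitor, would indicate masking, and I would then remeasure with competitor in both samples and standards. Full recovery would suggest that the extracts really contain little activity, in which case I would assay the cytoplasmic fraction for leakage before blaming the cells.

I expect competitor to raise the extract signal, though I am only moderately sure of that mechanism.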